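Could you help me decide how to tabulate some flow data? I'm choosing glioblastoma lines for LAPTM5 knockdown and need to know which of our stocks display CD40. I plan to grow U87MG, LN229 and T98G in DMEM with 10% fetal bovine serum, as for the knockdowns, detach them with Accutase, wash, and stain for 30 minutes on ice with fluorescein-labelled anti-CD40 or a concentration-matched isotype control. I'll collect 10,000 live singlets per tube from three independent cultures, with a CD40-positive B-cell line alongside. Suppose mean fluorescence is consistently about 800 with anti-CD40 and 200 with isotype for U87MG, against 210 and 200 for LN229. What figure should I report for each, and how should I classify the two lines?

If this experiment were to misclassify a line despite good controls, the likeliest place would be detachment. Your B cells presumably grow in suspension and never meet Accutase, and the isotype cannot reveal a lost epitope, so proteolysis could make LN229 look falsely negative. However, U87MG goes through the same treatment and keeps a clear signal. To hide comparable expression on LN229, the enzyme would have to remove about 98% of its signal while leaving plenty on U87MG. With brief, similar exposures, that is unlikely. Partial loss could trim the numbers, but it should not reverse the classification.

A false positive could arise if U87MG bound the CD40 antibody nonspecifically more than it bound the isotype, or if the antibody carried more fluorescein. That would have to account for a fourfold rise in live cells, while the same pair of reagents gives almost identical readings on LN229. Real CD40 binding is a much better explanation.

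The remaining limit is sensitivity. Fluorescein is only moderately bright and overlaps with cellular autofluorescence, so very sparse CD40 on LN229 could go unseen. That affects the wording of a negative result, but hardly your choice between these lines.

I would report the specific fluorescence index, defined as mean anti-CD40 fluorescence divided by mean isotype fluorescence, which is 4.0 for U87MG and 1.05 for LN229. Calculate it for each culture and tabulate the mean and standard deviation beside the raw values. If you also want background-subtracted figures, they are 600 and 10 arbitrary units, although the 10 is too close to background to support a fold comparison between lines. Classify U87MG as surface CD40-positive and LN229 as negative, meaning no detectable surface CD40 under these culture conditions, and score T98G the same way.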